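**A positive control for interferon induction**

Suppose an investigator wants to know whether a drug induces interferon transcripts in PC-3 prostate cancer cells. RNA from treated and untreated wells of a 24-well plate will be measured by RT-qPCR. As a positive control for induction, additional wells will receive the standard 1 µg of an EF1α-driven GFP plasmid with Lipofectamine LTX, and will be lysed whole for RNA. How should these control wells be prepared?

The standard dose is the right choice for this control. It becomes a handicap when the aim is to make as many PC-3 cells as possible express the plasmid. With this reagent and construct, lowering DNA to 0.1 µg while retaining all the lipid raises the GFP-positive share from around 40% to around 70%.

Here, however, the plasmid serves as a stimulus. DNA in the cytosol triggers innate defenses, and that response is the signal the control must supply. The number of green cells never enters the analysis. Although most antiviral genes remain induced at the lower dose, transcripts of one interferon fall about fivefold, so reducing the DNA would weaken the control for no useful return.

The procedure is as follows.

1. Seed 50,000 cells per well, including wells that will remain untreated and wells that will receive lipid alone. These provide the baseline and reveal any contribution from the reagent.
2. Prepare complexes containing 1 µg of plasmid and 2.75 µL of Lipofectamine LTX for each positive control well, following the supplier's mixing instructions.
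3. Add the complexes to the cells. Serum-free medium is workable for this step, provided the matching baseline wells receive the same medium changes.
4. Harvest the control wells and their baseline wells together, at the time chosen for the assay, and extract RNA.
5. Measure the interferon transcripts alongside a stable reference transcript. Include reactions without reverse transcriptase to detect contaminating DNA.
6. Express induction relative to the untreated wells, and use the lipid-only wells to judge how much is due to the plasmid.

Judge the control by its interferon signal. A well in which fewer than half the cells fluoresce has done its job if the transcripts are clearly induced. For this purpose, keep the dose at 1 µg per well.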